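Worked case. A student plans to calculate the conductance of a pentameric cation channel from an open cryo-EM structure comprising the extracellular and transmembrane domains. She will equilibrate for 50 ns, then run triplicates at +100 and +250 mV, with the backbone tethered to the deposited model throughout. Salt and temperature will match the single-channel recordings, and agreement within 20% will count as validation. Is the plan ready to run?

Solution. Mismatched conditions often spoil such comparisons, but salt and temperature are matched here. The weakness is that a rigid pathway is being tested in only one direction. A restriction at one end can limit supply from that side while hardly showing when the flow is reversed.

Positive voltages drive cations outward. Inward current depends on their entering through extracellular fenestrations, which may be too narrow even when the pore is open. The student could therefore pass her own test with a model that rectifies falsely and carries only about a quarter of the proper inward current.

The plan needs a relaxation stage and both polarities. She should hold the backbone for 5 ns, release it over 20 ns and equilibrate freely for 25 ns. About four 1 µs runs should follow, without voltage or backbone restraints and with the agonist weakly tethered. After the structure settles, she should pick at least two representative, hydrated snapshots and restrain each to itself at 5 kcal/mol/Å². These and the deposited control then get three 150 ns runs each at 0, ±100 and ±250 mV, with inward and outward slopes compared separately against experiment.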